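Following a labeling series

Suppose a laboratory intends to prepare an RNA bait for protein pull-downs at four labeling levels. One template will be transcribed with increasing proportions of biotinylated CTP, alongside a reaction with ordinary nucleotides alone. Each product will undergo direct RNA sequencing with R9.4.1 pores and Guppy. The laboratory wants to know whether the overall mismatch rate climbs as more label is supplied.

Pooled mismatch rates answer this question. Align all the libraries to the bait reference with identical settings. Within each library, add up matches and mismatches across the transcript and calculate mismatches / (matches + mismatches). The same calculation can be made separately for each reference base.

Expect most of the increase at U, even though the label is on C. This matters when the aim is to identify an unknown modified base, since pseudouridine also raises errors at U. In that setting, the analyst should normalize each position to unmodified RNA, rank the positions, and see which base is enriched at the top relative to the bottom.

In the bait series, however, the label is known, the transcript is constant, and only the trend is wanted. Biotinylated cytidine raises pooled mismatches in a dose-dependent way, and the trend is informative whichever base collects the errors. The laboratory should therefore plot the pooled rate against the proportion of biotinylated CTP, with the unlabeled reaction as its zero point.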